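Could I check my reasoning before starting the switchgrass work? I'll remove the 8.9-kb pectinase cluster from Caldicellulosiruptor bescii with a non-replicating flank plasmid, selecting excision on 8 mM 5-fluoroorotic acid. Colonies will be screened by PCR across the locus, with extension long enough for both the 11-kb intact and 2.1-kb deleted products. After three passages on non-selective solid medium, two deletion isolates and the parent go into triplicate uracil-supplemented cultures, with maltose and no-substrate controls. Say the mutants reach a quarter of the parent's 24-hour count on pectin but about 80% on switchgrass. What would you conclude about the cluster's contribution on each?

Excision of the plasmid either restores the cluster or removes it, and 5-fluoroorotic acid selects both outcomes, so your PCR is what identifies the deletions. Could a colony still carry intact copies that mask the phenotype? The 2.1-kb product would amplify more readily than the 11-kb one, so a minor intact population could initially escape notice. But three rounds of colony passage allow many generations for chromosomes to segregate, and nothing is selecting for both versions. Two independent isolates would also be unlikely to retain similar mixtures. Most tellingly, the same isolates lose three quarters of their count on pectin, so pectinase function is clearly impaired. I wouldn't attribute the mild switchgrass effect to leftover copies.

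Assuming normal maltose growth and counts above the no-substrate controls, I'd conclude that the cluster makes a major contribution on pectin and a modest one on switchgrass, provided that the 20% gap exceeds replicate scatter. That fits the substrate: grass walls contain little pectin, and the mutants can still use their abundant cellulose and xylan.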